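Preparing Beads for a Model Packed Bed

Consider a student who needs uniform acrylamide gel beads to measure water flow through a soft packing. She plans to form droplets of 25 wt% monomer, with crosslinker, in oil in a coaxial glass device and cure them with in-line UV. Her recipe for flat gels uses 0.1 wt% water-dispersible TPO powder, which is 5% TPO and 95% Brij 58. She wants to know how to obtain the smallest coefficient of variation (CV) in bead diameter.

An initiator loading that suits a flat gel can spoil a batch of beads. With 25 wt% N-acryloyl glycine in this type of device, 0.1 wt% powder produces a CV above 50%, plausibly because so much of the powder is surfactant, which can unsettle droplet formation. At 0.001 wt%, that monomer exceeds 90% conversion in about 20 minutes of UV, and the CV is about 5% at suitable flows.

The student should therefore reduce the powder a hundredfold before spending time on the pumps. Reasonable opening settings are 60 µL/h for the aqueous phase, 2400–3600 µL/h for the oil and 20 minutes of illumination.

Is this certain to succeed with acrylamide? No. Those figures belong to N-acryloyl glycine at pH 3, and it is unknown whether they hold with another monomer, oil or lamp. She can find out by sizing a small batch, looking for debris and measuring residual monomer.

She should make that batch at 0.001 wt% and, if it cures incompletely, prolong the illumination before raising the loading.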